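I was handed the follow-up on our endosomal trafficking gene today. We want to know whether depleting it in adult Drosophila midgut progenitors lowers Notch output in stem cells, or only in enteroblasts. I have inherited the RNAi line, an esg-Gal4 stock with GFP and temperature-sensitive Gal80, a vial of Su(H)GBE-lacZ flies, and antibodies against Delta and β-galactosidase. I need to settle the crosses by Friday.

To see a decrease, I need a signal in control stem cells to begin with. They do have a little Notch activity, but Su(H)GBE-lacZ reads it as background. With that vial, I could never distinguish a complete loss from no effect.

I'll request E(spl)mβ-lacZ, then. It should give me dim stem cells and much brighter enteroblasts in the same gut. I need it, at equal copy number, with our candidate RNAi, a control RNAi and Notch RNAi. The last cross is essential, because I can trust the dim signal only if depleting Notch wipes it out. Siblings lacking lacZ will supply the background. All adults will move from 18°C to 29°C for up to a week.

Delta and GFP will tell me which cell is which. I'll trim the three-dimensional masks, compute each mean minus the matching lacZ-free median, and keep the values continuous. I should also look for signal in solitary control stem cells, since losing bright neighbours could mimic a decrease.

Linearity is unproven and β-galactosidase lingers, so I won't translate dimming into a fold change in signalling.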